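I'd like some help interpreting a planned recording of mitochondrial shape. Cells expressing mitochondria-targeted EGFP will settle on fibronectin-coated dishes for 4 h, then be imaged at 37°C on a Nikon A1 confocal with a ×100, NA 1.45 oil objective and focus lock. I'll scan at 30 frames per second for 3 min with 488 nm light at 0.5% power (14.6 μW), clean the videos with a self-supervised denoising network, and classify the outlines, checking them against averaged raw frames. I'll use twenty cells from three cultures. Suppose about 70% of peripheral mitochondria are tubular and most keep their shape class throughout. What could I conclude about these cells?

The straightforward reading is that the peripheral mitochondria are mainly tubular and that their shapes are stable over a few minutes.

With 5,400 consecutive frames, bleaching is the thing I would consider, since a fading tubule could break into apparent fragments or drop out of the outlines. However, 14.6 μW for 180 s delivers about 2.6 mJ, which over a field roughly 50 to 100 μm wide averages about 0.1 to 0.6 W/cm². That is gentle illumination for EGFP. Some dimming is possible, but erasing well-labelled mitochondria would take the loss of most of their signal. Matrix EGFP also diffuses quickly within each organelle, so fading tends to lower its brightness evenly while leaving its outline intact.

The direction of the effect matters too. Serious bleaching or light damage would produce disappearances, fragmentation or rounding as the recording went on. You would be seeing tubules that persist, with outlines checked against averaged raw frames, which also guards against shapes supplied by the denoiser.

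So the straightforward reading holds. Four hours after plating on fibronectin, these cells have a predominantly tubular peripheral mitochondrial population, about 70%, and most of those mitochondria keep their shape class over three minutes. They may still move, bend and occasionally divide or fuse. Report the tubular fraction and the fraction changing class per cell, and show the three culture means as your independent replicates.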